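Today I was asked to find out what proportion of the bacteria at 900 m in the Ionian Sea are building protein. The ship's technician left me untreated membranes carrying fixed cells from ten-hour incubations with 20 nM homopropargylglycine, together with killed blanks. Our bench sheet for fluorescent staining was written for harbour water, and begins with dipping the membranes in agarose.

Cells this hungry will barely glow, and that sheet would make many look idle. Dipping first gives about twice the background, so I'll do the copper click on naked membranes and save any agarose for later. I'll use 5–10 µM picolyl azide for half an hour in darkness, because the ordinary kind reveals only around half as many cells. After washing, I'll dry the membranes face down onto 3% gelatine slides and strip them off, for roughly threefold less background. Those factors are thinly supported, so I'll check them on spare pieces alongside the blanks.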